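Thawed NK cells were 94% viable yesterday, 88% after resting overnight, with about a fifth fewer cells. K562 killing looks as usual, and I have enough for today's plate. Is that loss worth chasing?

No, go ahead with today's plate. Losing about a fifth of thawed NK cells overnight is normal, largely because cells damaged by freezing can still exclude dye just after thawing and die over the following hours. With 88% viability and your usual K562 killing, the survivors are fit to use.

Set your effector-to-target ratio from today's live count, resuspend in fresh assay medium, and run your normal controls. I wouldn't add a dead cell removal step, which would cost you more cells for little benefit.

For future runs, thaw about 30 to 40% more than you need at plating, and note overnight recovery alongside the donor and lot so you know what is typical.

It would become worth investigating if recovery repeatedly fell toward half, viability dropped below roughly 70 to 80%, or K562 killing slipped. Until then, keep the thaw and rest as they are.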